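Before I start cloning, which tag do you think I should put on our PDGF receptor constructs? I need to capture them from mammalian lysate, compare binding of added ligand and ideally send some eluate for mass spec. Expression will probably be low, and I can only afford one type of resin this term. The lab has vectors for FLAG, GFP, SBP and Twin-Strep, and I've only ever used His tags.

I'd use Twin-Strep with Strep-Tactin XT resin, ideally magnetic. It captures scarce protein well, gives clean eluates and releases gently with biotin, which suits mass spec. The workflow will also feel familiar after His tags.

1. Put the tag on the C terminus after a short flexible linker, leaving the signal peptide and ligand-binding region alone. Check that PDGF still triggers receptor phosphorylation.
2. Start with one or two 15 cm dishes, washed with PBS to remove biotin from the medium. Lyse in Tris at pH 8 with 150 mM NaCl, 1% Triton X-100 and protease inhibitors. A little avidin blocks endogenous biotinylated proteins.
3. Capture on 10 to 20 µL of beads for one to two hours at 4 °C, wash, then add ligand. Include beads incubated with untransfected lysate, because PDGF is sticky, and normalise to captured receptor.
4. Elute with 50 mM biotin at pH 8. Ask your mass spec facility about detergent removal beforehand, as Triton interferes badly.

GFP with nanobody resin is better if you also want imaging and can digest on the beads, since it captures extremely well but won't elute gently. FLAG is reasonable if you already own the resin, although peptide elution can be inefficient. SBP wins if cost is decisive, because it uses ordinary streptavidin beads.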